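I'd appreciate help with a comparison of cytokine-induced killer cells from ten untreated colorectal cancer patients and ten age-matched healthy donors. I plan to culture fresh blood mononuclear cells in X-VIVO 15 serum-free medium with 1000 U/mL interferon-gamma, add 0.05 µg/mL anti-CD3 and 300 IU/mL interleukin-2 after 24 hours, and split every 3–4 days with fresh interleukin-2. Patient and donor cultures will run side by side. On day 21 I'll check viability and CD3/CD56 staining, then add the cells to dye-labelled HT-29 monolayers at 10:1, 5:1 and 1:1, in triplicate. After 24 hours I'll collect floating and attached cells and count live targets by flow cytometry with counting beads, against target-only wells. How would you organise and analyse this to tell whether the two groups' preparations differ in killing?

The readout responds to the number of intact, dye-positive cells recovered per counting bead. If the effectors did nothing, that number would match the target-only wells. A deficit reflects death, slowed growth or lost cells. Collecting both fractions deals with detachment, while consistent dissociation and an effector-only well guard against clumps and effectors straying into the target gate. Growth inhibition may contribute over 24 hours, but HT-29 cells double only about once in that time, so it could explain at most roughly half of the targets going missing. Dead-target staining or a starting count will help distinguish it from killing.

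Serum-free culture might change the cells' potency. To distort this comparison, however, it would have to affect patient and donor cells differently, or suppress killing in both to background. X-VIVO 15 is designed to support lymphocytes and is routinely used for such expansions, and both groups receive it side by side. Neither problem is likely, so no serum arm is needed. Target-only wells should simply contain the same final medium as the co-cultures.

Preparations may also differ in their proportion of CD3-positive, CD56-positive cells. That would be part of a real difference between the products, and matters only if the result is described as killing per specialised effector cell.

The plan can answer the question as it stands. Include patients and their matched donors in each run, use similar HT-29 passages and confluence, and set ratios by viable counts. Calculate percentage target loss as 100 × (1 − live targets with effectors / live targets alone), using bead-corrected counts from the same plate. Average the triplicates, leaving ten people per group. Fit a mixed model with group, categorical ratio, their interaction and run, plus a random effect for person. Report the group difference averaged across ratios with its 95% confidence interval, and show individual curves, with viability and phenotype as secondary results.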